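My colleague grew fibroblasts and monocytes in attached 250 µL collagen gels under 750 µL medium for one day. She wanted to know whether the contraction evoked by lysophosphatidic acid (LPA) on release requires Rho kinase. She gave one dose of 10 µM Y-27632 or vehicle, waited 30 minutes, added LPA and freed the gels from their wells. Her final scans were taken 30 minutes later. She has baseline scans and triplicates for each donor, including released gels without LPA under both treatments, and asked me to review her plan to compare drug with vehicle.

A single addition can mislead when contraction develops over days. During a long lag, different pathways may matter in turn, and there is time for drug to fade or cells to adapt. In three-day fibroblast–monocyte assays, for example, tofacitinib can fail when supplied at casting yet largely prevent contraction when first supplied at 24 h. Those assays need separate early and delayed arms.

Here, only an hour passed between adding the inhibitor and taking the last scan. She triggered the response herself, just after pretreatment with a fast-acting drug. The preceding day of culture was over before dosing began, so the dose had no long lag to cover. Her single addition is appropriate, and she should proceed with the usual analysis.

1. She should check that every gel detached completely and remained intact, applying the same exclusion rules to all groups.
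2. She should outline each gel in the baseline and final scans at the same scale, preferably with treatment labels hidden.
3. For each gel, she should calculate percent contraction as 100 × (baseline area − final area) / baseline area.
4. She should average the triplicates within each donor and condition, since donors are the independent replicates.
5. Within each treatment, she should subtract the mean without LPA from the mean with LPA. This separates the evoked response from shrinkage caused by release alone. The vehicle group needs to show a clear response.
6. She should compare the evoked responses under drug and vehicle, paired by donor, and report the difference with its confidence interval.

A smaller response would support a role for Rho kinase, subject to the ordinary limits of inhibitor selectivity. An unchanged response would call for the routine check that the compound inhibited its target. Either conclusion applies to this acute response, and she needs no additional dosing times to reach it.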